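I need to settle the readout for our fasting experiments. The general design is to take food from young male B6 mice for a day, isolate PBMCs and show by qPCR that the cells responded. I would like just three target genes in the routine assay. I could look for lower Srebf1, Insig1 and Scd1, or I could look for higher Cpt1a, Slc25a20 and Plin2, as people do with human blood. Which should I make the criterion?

I want the first option, judged across the group, since some mice will respond weakly. The human set could make me fail a fast that worked. In these animals' PBMCs, Plin2 drops at 24 hours, while Cpt1a and Slc25a20 don't clearly climb.

Findings vary from lab to lab, though, so my first run needs both sets, on fed and fasted samples from the same mice at the same hour. If only the SREBP-1 set behaves as expected against steady reference genes, Srebf1, Insig1 and Scd1 become my routine assay.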